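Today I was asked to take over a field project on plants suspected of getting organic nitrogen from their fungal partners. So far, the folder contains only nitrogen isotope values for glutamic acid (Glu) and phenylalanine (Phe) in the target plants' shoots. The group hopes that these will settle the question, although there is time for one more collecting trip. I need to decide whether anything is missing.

I cannot answer from the targets alone. Doing so would mean using their Phe as an internal record of the source, yet mycoheterotrophs appear to shift it upwards by around 10–20‰. Their Glu stays close to the fungal value, so the two together give a deceptively ordinary trophic position.

My priority is therefore an external baseline. I will resample targets with several autotrophs in replicate plots about 2 m square, choosing young, fungus-free shoots at one stage. I will also seek pure fungal tissue, or failing that, heavily colonised roots.

For each amino acid, I will take the target's δ15N minus the plot's autotroph mean, then the target's minus the fungus's. I am looking for clear enrichment of both over the autotrophs, with Phe leading Glu against the fungus.

Without fungal material, I could estimate its Glu as autotroph Glu + 6.5‰ and its Phe as autotroph Phe − 0.7‰, but that supplies no independent evidence. Since the approach has had little testing, I will order bulk δ13C, δ15N and nitrogen concentration for comparison.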